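"Undetected before sorting, so irrelevant afterwards" is a tempting misreading when gut bacteria are sorted with a sugar-binding protein. Sorting can concentrate rare species enough for sequencing to detect them, so deleting everything absent from the starting list can delete true binders.

"No particles, so no promise" misleads vaccine screeners too. An antigen carrying a self-assembling peptide may appear unassembled yet outperform the plain antigen in animals, for reasons still uncertain. Both shortcuts dismiss atypical candidates before testing them.

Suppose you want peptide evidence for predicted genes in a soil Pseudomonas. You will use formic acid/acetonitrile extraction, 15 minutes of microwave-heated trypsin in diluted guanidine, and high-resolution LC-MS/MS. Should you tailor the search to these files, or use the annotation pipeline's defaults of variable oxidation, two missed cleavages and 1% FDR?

The defaults also dismiss candidates untested, which concentrates mistakes in whichever real class breaks the rule.

| Rule | Real case excluded | Test never reached |
|---|---|---|
| Detected before sorting | Rare binder | Binding in culture |
| Forms particles | Effective antigen | Immunization |
| At most two uncut sites | Long peptide | Scoring against its spectrum |

Peptide evidence would be understated, leaving some translated regions apparently unsupported.

Tailor the search. Heavily miscleaved peptides can make up most of this kind of digest, and five missed cleavages typically delivers about 2.4 times the peptides of two, though confirmed genes need not rise equally. Default results cannot expose the gap, so plot raw precursor masses, including unassigned ones. Accept up to about 6,000 Da, and adjust length and charge accordingly. At 1% FDR, run limits of two through five, adding higher ones while counts grow, and select the smallest near the plateau.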